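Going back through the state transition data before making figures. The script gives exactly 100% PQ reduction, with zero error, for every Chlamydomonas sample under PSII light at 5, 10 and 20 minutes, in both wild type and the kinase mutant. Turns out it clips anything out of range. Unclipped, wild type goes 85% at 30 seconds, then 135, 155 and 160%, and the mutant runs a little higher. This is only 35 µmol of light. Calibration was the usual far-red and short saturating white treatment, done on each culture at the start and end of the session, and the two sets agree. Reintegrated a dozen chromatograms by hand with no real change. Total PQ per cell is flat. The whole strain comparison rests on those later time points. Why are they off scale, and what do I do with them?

Most likely the values are real and your 100% reference isn't a ceiling. A short saturating pulse reduces only the rapidly accessible pool. In Chlamydomonas, minutes of even weak PSII light can reduce more, probably because PQH2 exchanges with stored PQ, though that mechanism is unproven. Your slow rise and flat total fit exchange rather than synthesis. Matching calibrations only show that the reference is reproducible, and even agreement with DBMIB wouldn't make it an upper limit.

Two other causes are worth testing:

- The reference may reoxidize between illumination and quenching, which takes only seconds. Quench with the light still on.
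- The pulse may not fully reduce even the accessible pool, since white light also drives PSI.

In both strains, compare your usual reference with the same pulse quenched under illumination, with and without 5 µM DBMIB added one minute beforehand. If either reads higher, adopt it. If all three agree, keep your calibration. Also follow 20 minutes of PSII light with your usual far-red. A raised baseline points to reduction of storage PQ.

For the figures, remove the clipping, keep every time point and plot PQH2 as a percentage of total PQ, with each strain's references marked. That needs no new samples. Redo the statistics on those values at matched times, since the mutant's apparent lead could reflect a narrower calibration span. Give the normalized values second, as an index that can exceed 100%, with the reference error propagated. You can compare the strains this way, but neither measure tells you exactly how reduced the thylakoid pool sensed by the kinase is.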